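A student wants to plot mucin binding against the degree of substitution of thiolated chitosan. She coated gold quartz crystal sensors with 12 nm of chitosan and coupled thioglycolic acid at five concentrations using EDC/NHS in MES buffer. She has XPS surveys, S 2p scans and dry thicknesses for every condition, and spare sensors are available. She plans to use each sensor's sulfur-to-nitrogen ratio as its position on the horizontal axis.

**Question 1. Can every sensor be assigned a degree of substitution?**

Only those that kept their coating can. Ultrathin chitosan is merely adsorbed on gold, and excess thiol appears to take its place on the metal. A stripped sensor then gains sulfur and loses nitrogen, so it looks highly substituted, while mucin actually meets partly thiol-covered gold. Both axes would mislead. Displacement has not been observed directly, but she can test for film loss herself.

**Question 2. How should she decide which sensors belong on the plot?**

She should prepare buffer-only and EDC/NHS-only sensors and verify a pH near 6.5 with all reagents present, since acid also removes chitosan. The decisive comparison is dry thickness against the buffer-only sensor. A lower value means film loss, whereas falling below only the EDC/NHS sensor may mean fewer EDC adducts. She should include Au 4f in the composition. Intact films show no more than roughly half a percent gold, and a rise alongside thinning indicates detachment.

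She then fits S 2p for gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES at 168–169 eV. Either film loss or thiolate excludes a sensor. Thinning and rising gold precede detectable thiolate. Subtracting thiolate rescues nothing, because the remaining sulfur may not be attached to chitosan.

**Question 3. What can she report for the sensors that pass?**

She calculates total sulfur × the 164 eV area fraction and checks it against a control given thiol without EDC/NHS, which reveals adsorption. Dividing by nitrogen gives only an approximate substitution, because EDC adducts add nitrogen and sulfur may be near the detection limit. Before measuring binding, she should confirm that film and thiol persist in the assay buffer. For future batches, she should use the lowest concentration at which the 164 eV sulfur levels off.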